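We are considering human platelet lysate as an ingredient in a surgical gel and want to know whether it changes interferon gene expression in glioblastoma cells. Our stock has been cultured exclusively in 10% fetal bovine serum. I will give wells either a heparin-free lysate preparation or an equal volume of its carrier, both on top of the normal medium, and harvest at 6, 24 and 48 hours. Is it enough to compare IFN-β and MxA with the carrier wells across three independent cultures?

The usual approach is to normalise to vehicle, which misleads when platelet lysate in the growth medium has already stimulated the controls. Your stock has grown only in bovine serum, and lysate enters solely as the treatment. The carrier wells are therefore unexposed, and any activation by lysate is the effect you want to measure. Go ahead without an adaptation step. At each harvest, subtract the reference gene Ct from the target Ct, subtract the time-matched carrier ΔCt from the treated ΔCt, and report 2^(−ΔΔCt) across your three cultures.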